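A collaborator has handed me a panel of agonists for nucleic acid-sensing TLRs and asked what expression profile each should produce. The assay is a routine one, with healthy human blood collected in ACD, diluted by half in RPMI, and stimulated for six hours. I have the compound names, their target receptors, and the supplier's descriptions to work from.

I must first separate oligonucleotides from small molecules, then predict each from data in this matrix. Receptor labels and isolated-cell results can badly overpredict interferon here. For the oligonucleotides CpG-C and ORN-8L, I will put down IL-1/NF-κB inflammation and assume no interferon signature, even a minor one. For the small molecules R837 and R848, I will put down interferon. Because not every lab sees this split, I will verify it with oligonucleotide titrations in each donor's blood and mononuclear cells, keeping R848 and IFN-α as positive controls.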